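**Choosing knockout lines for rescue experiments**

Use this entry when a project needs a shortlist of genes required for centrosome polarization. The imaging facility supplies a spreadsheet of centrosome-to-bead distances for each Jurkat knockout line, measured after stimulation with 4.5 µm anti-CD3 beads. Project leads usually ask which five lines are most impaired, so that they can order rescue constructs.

A short distance can come from an engulfed bead, and Jurkat cells can engulf these beads efficiently.

1. Hold the order, because the ranking may reflect defects in uptake.
2. Retest the lines on flat glass with anti-CD3 stimulation, because glass cannot be internalized.
3. Rank by the fraction of centrosomes both centered and at the glass in z-stacks, because spreading alone lowers them.
4. Accept bead rankings only if membrane-stained stacks show that uptake is rare, because its frequency is unestablished and excluding many cells can skew the shortlist.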